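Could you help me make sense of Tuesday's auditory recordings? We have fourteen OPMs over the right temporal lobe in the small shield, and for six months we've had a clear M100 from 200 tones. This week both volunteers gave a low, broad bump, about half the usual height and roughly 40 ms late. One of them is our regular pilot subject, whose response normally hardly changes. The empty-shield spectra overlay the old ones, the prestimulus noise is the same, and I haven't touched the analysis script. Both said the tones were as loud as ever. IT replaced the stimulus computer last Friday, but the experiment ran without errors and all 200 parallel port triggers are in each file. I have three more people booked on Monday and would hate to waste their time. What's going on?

The new computer is almost certainly playing the tones late, with a delay that varies between trials. The average delay shifts your M100, while the jitter makes it low and broad without changing loudness or noise.

To confirm, record the audio output on a spare analogue input alongside the triggers for 200 tones. You don't need a volunteer. I'd expect about 40 ms of extra lag, scattered over tens of milliseconds.

Before Monday, I'd do the following:

- Select a low latency driver, such as ASIO or WASAPI in exclusive mode, with a buffer of 128 to 256 samples.
- Disable audio enhancements and match the tones' sample rate to the device.
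- Preload the tones and tie each trigger to scheduled playback, for example with PsychPortAudio.
- Repeat the test, aiming for jitter below 1 to 2 ms, and subtract any constant delay.

If timing stays poor, borrow the old computer or an external audio interface. Either way, keep your bookings and record the audio channel, because epoching on actual tone onsets removes the problem. Allow about 3 ms per metre of ear tubing.

Tuesday's data are fully recoverable if you captured the audio. Otherwise, shifting by the mean delay won't undo the smearing, so leave them out of amplitude and latency comparisons.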